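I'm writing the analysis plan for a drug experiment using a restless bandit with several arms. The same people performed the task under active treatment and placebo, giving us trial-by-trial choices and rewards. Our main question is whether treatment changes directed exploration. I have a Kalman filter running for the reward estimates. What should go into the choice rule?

Include the whole choice history. The customary one-trial bonus mistakes longer perseveration for reluctance to explore, so a treatment lowering both may appear inert.

Use P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], with your reward estimates as μ. Each H_i begins the session at zero and, after every trial, moves a fraction α toward one if chosen and toward zero otherwise. U_i counts distinct alternatives sampled since i, which can rival Kalman uncertainty given more than two arms. Fit hierarchical treatment shifts for β, your target φ and, crucially, both ρ and α. How often masking occurs is unknown, so report the one-trial model's estimate too.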